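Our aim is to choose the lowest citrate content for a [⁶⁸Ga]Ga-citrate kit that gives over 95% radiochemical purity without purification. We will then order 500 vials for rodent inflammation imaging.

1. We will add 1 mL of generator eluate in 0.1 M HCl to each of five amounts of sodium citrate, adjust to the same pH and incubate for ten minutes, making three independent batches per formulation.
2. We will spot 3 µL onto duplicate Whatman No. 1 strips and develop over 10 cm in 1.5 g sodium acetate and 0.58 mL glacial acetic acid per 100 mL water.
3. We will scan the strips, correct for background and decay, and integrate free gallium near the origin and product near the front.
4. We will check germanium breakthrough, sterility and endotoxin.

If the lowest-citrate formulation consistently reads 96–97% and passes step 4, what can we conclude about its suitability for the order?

The purity figure depends on everything near the solvent front being gallium citrate, and I am not sure this strip can establish that. The developing solution is an acetate buffer at roughly pH 5, present in great excess over the citrate in a 3 µL spot. Acetate binds gallium weakly and helps keep it soluble. Gallium that citrate never captured could therefore travel up the paper and be counted as product, although results on this differ between labs. Colloidal gallium should stay at the origin, so the strip may mainly distinguish soluble from insoluble activity.

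That risk matters most in the lowest-citrate formulation, where incomplete complexation is likeliest. A reading of 96 to 97% leaves only one or two percentage points to spare, so even slight migration of uncomplexed gallium could turn a failure into a pass. It is also possible that free gallium hydrolyzes and stays put as intended, but nothing in the outline demonstrates this.

I am less worried about the other sources of error. Adjusting every formulation to the same pH removes differences in acidity as an explanation. Decay during scanning is corrected, and 10 cm should adequately separate origin from front. Independent batches and duplicate strips address chance variation, although a systematic misassignment would repeat just as consistently. Germanium breakthrough, sterility and endotoxin are necessary checks, but none identifies what the gallium is bound to. Weakly bound gallium might still reach transferrin after injection, yet that would not show that the kit meets its stated purity.

I would conclude only that the formulation reproducibly gives 96 to 97% mobile activity and passes step 4, and I am confident that this alone does not justify 500 vials. I would hold the order and run a citrate-free preparation alongside it, with the same eluate, pH, incubation and strips. If essentially all of that control stays at the origin, the reading is credible and the order can proceed. If it migrates appreciably, the citrate level needs choosing again with a separation that distinguishes the control from the product.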